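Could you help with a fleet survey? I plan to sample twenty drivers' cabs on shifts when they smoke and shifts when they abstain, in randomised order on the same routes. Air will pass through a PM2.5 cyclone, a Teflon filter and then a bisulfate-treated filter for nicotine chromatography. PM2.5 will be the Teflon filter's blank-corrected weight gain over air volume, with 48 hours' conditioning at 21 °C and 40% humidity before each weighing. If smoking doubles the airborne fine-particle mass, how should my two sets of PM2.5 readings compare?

A Teflon membrane collects particles efficiently, but its inert, low-area surface holds very little vapour. That is why your sampling train works: the particles stay on the first filter, while nicotine, a volatile base, passes through and is trapped as a salt on the bisulfate.

Could enough nicotine vapour stick to the Teflon to inflate the smoking-shift weights? As a rough estimate, a shift drawing one or two cubic metres of air would collect tens to hundreds of micrograms of particles. Airborne nicotine is usually only a fraction of the smoke particle mass, so the membrane would have to retain much of it to matter. It retains very little, and 48 hours of conditioning favours loss of anything loosely adsorbed.

Your smoking-shift PM2.5 readings should therefore be about twice the abstaining-shift readings. Individual pairs will scatter with traffic, ventilation and the number of cigarettes, so calculate the ratio within each driver and take the geometric mean across all twenty. It should be near two, with a confidence interval reflecting that scatter.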